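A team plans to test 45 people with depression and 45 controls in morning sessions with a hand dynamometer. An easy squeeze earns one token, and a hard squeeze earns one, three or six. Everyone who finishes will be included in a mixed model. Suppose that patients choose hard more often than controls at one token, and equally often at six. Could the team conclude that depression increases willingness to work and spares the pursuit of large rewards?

The conclusion treats a group average as a description of each member. Yet an average over distinct kinds can stay steady while one kind changes sharply. A drug suspension can keep nearly the same measured particle size while a few large needles grow, probably fed by dissolving fine particles. Someone has to look at individual crystals to find out.

The kinds here may be people who weigh the offer and people who choose hard every time. The latter can make up about a quarter of patients, against under a tenth of controls. That would create an excess at one token and could offset a deficit among the other patients at six. Both claims could therefore be wrong, and a mixed model is no guarantee against this.

The pattern doesn't appear in every lab, so the team must check its own sample. It should plot individual choices by reward, report always-hard responders in each group, and run the same model with and without them, giving contrasts and confidence intervals at each reward. If the fits disagree, there are two findings to report: how often each group responds inflexibly, and how the flexible responders differ. The cause of inflexibility is unknown, so it should not be called high motivation.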